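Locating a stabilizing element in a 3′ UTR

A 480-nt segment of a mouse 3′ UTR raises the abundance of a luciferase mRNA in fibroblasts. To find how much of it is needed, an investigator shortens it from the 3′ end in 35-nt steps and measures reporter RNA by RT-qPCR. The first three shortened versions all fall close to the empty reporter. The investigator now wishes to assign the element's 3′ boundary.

These failures cannot fix the boundary. Trimming partway through a dispensable structure leaves a remnant that may mispair with the core and disable it. Consecutive cuts can share this defect, and replicates simply reproduce it. A deeper cut may restore activity.

Predict or probe the secondary structure, then design cuts that remove whole domains. Place several endpoints 5–10 nt apart just beyond each domain's inner edge. Merely cutting between stems is insufficient. Without a reliable structure, cut every 20–25 nt across the segment.

Calculate retained activity as (construct − empty)/(full length − empty), and choose a cutoff from the scatter of the controls. The shortest reproducibly active construct sets the provisional boundary, even when longer ones fail, because it shows that everything it lacks is dispensable in this reporter. Active neighbors strengthen the assignment. Stop only when deeper cuts, including removal of the next whole domain, stay inactive.

How often activity returns is unknown, and misfolding is only one possible explanation. If it never returns in your series, the conventional boundary stands.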